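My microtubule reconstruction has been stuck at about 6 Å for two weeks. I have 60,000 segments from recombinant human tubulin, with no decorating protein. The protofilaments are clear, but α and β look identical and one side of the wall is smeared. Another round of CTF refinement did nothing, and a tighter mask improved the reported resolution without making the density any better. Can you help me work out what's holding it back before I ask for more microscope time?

My best bet is misassigned seam position and α/β register, which more data won't fix. Without decoration, segments align almost equally well when rotated by one protofilament or shifted by one monomer, averaging α with β. Mixed protofilament numbers come next and could also explain the smeared side. The third possibility is a flattened or flexible wall.

Check protofilament number first, because it's quickest. Classify binned segments against 11 to 16 protofilament references filtered to about 15 Å, assign each microtubule by majority vote, and keep the largest clean class. Then plot rotation angle and axial shift along each tube. Jumps of about 26 to 28°, or about 41 Å, indicate alignment errors.

To fix those, extract at one dimer spacing, about 82 Å, in roughly 600 Å boxes and enforce smooth alignments along each microtubule, as MiRP does. Then test every seam position in both registers, giving 26 candidates for 13 protofilaments, and pool scores over the whole tube. The Zhang and Nogales seam search can do this on undecorated lattices. Drop tubes without a clear winner and refine in C1 with local searches only, a generous soft mask and half-sets split by microtubule. Any later symmetry averaging must respect the seam.

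Judge progress by the luminal S9-S10 loop, which is eight residues longer in α. If the subunits separate but the wall stays blurred, use symmetry expansion, signal subtraction and refinement of individual protofilaments to correct for deformation. Check rotational coverage too, since straight 13-protofilament tubes each supply essentially one view.

With good images, 60,000 segments should get you to around 4 Å or better. If the seam scores stay ambiguous, then ask for a short session with a kinesin motor domain added to mark each dimer. Kinesin can change lattice spacing, so keep the undecorated data for that measurement.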